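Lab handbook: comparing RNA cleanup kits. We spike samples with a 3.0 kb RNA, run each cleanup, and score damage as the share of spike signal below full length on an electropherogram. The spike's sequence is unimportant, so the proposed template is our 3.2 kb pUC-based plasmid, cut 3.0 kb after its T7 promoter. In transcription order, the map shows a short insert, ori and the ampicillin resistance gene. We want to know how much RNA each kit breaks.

A quick score would blame the kits for RNA that was never full length. A pUC origin can act as an unannotated T7 terminator, stopping roughly half the polymerases.

1. Measure from the transcription start to the origin's near edge, because that is your usable length.
2. Add insert DNA until 3.0 kb fits, or choose an origin-free template, and end the template at that length. Polymerases then never enter the origin.
3. Check untreated spike on a denaturing gel before scoring kits, because new DNA may carry its own stops.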